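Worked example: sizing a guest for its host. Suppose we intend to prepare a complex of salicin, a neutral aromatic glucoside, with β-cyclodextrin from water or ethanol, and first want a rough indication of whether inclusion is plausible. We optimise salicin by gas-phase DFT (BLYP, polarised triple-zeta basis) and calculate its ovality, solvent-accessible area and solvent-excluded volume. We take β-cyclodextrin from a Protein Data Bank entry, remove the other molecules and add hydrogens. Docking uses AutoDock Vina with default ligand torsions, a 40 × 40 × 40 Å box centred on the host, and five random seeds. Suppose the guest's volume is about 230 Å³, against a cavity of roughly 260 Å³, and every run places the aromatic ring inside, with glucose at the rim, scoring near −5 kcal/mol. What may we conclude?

I'm comparing a gas-phase guest with a crystal-derived host to predict behaviour in solution, so I first wonder about shape. In vacuum, salicin may fold to make internal hydrogen bonds. But folding changes its volume by only a few percent, and Vina resamples the rotatable bonds anyway. The bond lengths and ring geometries it keeps barely depend on solvent. Since only the aromatic portion, roughly 100–120 Å³, needs to enter the 260 Å³ cavity, that error cannot overturn the fit.

Next I consider the score, which is calibrated on protein–ligand complexes and applied here to a rigid sugar host. Errors of 1–2 kcal/mol needn't cancel, and the score doesn't distinguish water from ethanol, where inclusion is usually weaker. That would matter for a binding constant, but hardly for a rough geometric screen. Agreement among five seeds shows that the search is consistent, and the large box allowed poses outside the cavity.

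I conclude that inclusion is plausible, most likely with the aromatic ring inside and glucose at the rim. The preparation is worth trying, preferably from water, treating −5 kcal/mol as a qualitative score and confirming inclusion experimentally, for example by ROESY NMR.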